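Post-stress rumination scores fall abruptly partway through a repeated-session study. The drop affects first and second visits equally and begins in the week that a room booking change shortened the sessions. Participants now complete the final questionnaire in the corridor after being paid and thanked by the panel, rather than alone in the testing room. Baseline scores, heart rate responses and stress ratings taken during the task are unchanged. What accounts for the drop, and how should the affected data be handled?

The new ending almost certainly explains the drop. Thanks and payment remove the social threat, while the corridor adds distraction and reduces privacy. Earlier measurement may contribute too. Unchanged baselines and task responses argue against a weaker stressor, and the equal drop across visits argues against habituation.

Restore the original delay and private questionnaire, in another quiet room if necessary, before any payment or friendly contact. Scores returning to their earlier level would support this explanation.

Flag affected sessions and keep their baseline and task data. Base the primary rumination analysis on sessions run as planned, then report a sensitivity mixed model including all sessions, with procedure and its interaction with condition. Don't add a correction constant. Watch for participants whose visits straddle the change, report the deviation, and recruit replacements if needed.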